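Oxidizing porphyrin nitrogen to nitrate with and without UV

Persulfate at 0.05 M in 0.5 M NaOH converts nearly all the nitrogen in at least one pure porphyrin, vanadyl octaethylporphine, to nitrate without UV pretreatment. A less alkaline recipe reportedly gives a low yield from the same compound without UV. The usual approach is to irradiate first, which takes 6 h and adds solvent that contributes to the nitrogen blank. Nitrogen isotope (δ15N) measurements of pure chlorin standards are also slightly less reproducible with UV.

Extra base is a possible explanation for the higher yield, but this is unproven. Another procedural difference could be responsible, such as a smaller load or thinner dried film that lets the reagent reach more of the poorly soluble pigment.

A workable recipe is to dry the pigment under high-purity N2 and oxidize it with a solution of 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL. Autoclaving for 55 min at 120°C is a starting point borrowed from bulk particle digestion. Carry blanks through every step. Expect the organic solvent used for chromatography and irradiation to add about 0.13 nmol N per mL, on top of the reagent blank.

Pure chlorin standards give reproducible δ15N without UV, but complete conversion is unproven for natural extracts, other pigments and heavy organic loads. For these, keep the 6 h UV pretreatment in dichloromethane by default, as a precaution.

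To see whether you can drop it, split your own material at your working load and irradiate half the aliquots for 6 h. Dry and digest both sets together, each with its own blanks, and compare blank-corrected nitrate yield and δ15N. If both agree within your required precision, omit UV for that material and load. If the unirradiated aliquots give less nitrate or a different δ15N, keep UV.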